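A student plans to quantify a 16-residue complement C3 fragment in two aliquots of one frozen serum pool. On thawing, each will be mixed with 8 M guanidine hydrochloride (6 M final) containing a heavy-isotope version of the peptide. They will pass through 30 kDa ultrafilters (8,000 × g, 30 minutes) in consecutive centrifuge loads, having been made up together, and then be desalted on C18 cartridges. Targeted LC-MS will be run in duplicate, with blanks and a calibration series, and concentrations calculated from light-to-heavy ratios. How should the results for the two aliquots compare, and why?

The one difference I can find between these aliquots is that the second waits about 30 minutes longer in guanidine before filtration, so I need to ask what could happen in that time.

Serum proteases could trim the peptide or release more from its abundant precursor. However, 6 M guanidine hydrochloride unfolds these enzymes rapidly, and they would need substantial surviving activity to matter over half an hour. The heavy peptide is also present from the start, so degradation would remove both forms equally. Fresh production of light peptide would escape that correction, but it also requires active enzyme. Anything generated during clotting or thawing should be shared by both aliquots.

Does guanidine do anything else? Unlike urea, it does not carbamylate peptides. It releases them from carrier proteins, which helps light and heavy forms mix, and it then washes away on C18.

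Next I consider the tubes, membrane and cartridge. Each can adsorb peptide, and viscous, unfolded serum may filter incompletely or differently in a slightly warmer second spin. Those losses could noticeably change peak areas, but they affect both forms of this roughly 2 kDa peptide alike. They would matter only if the signal fell near the quantification limit, which the calibration series will show.

I therefore expect the two concentrations to agree within ordinary analytical precision, roughly 5 to 15%, with no systematic effect of load order. Guanidine arrests proteolysis during the wait, and the light-to-heavy ratio corrects for differences in recovery.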